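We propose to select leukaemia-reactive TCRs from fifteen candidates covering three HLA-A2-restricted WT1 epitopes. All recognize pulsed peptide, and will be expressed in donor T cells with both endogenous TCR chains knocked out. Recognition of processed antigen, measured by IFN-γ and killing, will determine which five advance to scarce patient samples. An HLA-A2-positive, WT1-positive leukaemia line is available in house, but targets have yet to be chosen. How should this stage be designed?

Reviewers commonly raise mispairing with endogenous chains, which your double knockout deals with.

My concern is that several epitopes must pass through one irreversible filter. Fragments of the same protein are not displayed equally, and the balance can shift between cells. Any lone target may thus select for its own presentation habits while appearing to select for receptor quality.

If you defaulted to the house line, every TCR against one WT1 epitope might disappear before reaching patient cells, and successes against the other two would conceal the loss. I can't say that it would happen with WT1. My reason for checking is that hepatitis B-expressing HepG2.2.15 stimulates T cells against envelope S20 but can miss working S172 TCRs. That evidence is narrow, and the proposed explanation, low antigen meeting modest avidity, leaves room for cell background too.

Please write in targets that differ in both respects from the beginning, so that no candidate falls on one unvalidated line. Use the house line, a derivative overexpressing full-length, epitope-matched WT1, and an unrelated HLA-A2-positive line given the same construct. Provide WT1-negative counterparts of both backgrounds, by knockout if necessary. Test effector ratios from 1:1 to 1:50, counting only TCR-positive cells.

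Treat a target as informative for an epitope once any TCR against that epitope responds in a WT1-dependent way. Eliminate candidates that fail on informative targets or react without antigen, then rank within each epitope to fill your five places.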